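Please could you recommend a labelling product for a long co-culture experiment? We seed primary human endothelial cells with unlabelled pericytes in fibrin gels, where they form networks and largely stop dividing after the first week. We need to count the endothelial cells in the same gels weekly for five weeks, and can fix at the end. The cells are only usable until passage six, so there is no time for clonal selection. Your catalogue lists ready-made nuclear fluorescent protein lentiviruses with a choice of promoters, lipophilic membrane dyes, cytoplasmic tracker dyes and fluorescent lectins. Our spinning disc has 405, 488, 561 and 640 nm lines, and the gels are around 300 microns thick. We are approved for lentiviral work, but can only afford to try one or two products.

I'd choose a nuclear red fluorescent protein lentivirus with an EF1-alpha promoter, used on a bulk population without cloning. Nuclei stay countable within networks, 561 nm excitation works well through fibrin, and EF1-alpha is less prone to silencing than CMV. PGK is a good, usually dimmer, alternative.

1. Transduce at passage two or three, testing MOIs of about 2, 5 and 10 overnight. Polybrene at 4 to 8 µg/ml helps if your cells tolerate it.
2. Check after three or four days against Hoechst in a spare well. Use the lowest dose labelling around 90%, then expand once and freeze aliquots.
3. Confirm that labelled cells form networks as well as untransduced ones.
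4. Image the same positions weekly in glass-bottomed dishes, using 2 to 3 micron steps and a 10x or 20x objective with enough working distance. Count in 3D, since projections merge nuclei.
5. After fixing, stain for the endothelial nuclear marker ERG to measure what fraction your reporter missed.

If you buy a second product, make it a green or far-red Ulex europaeus I lectin, which outlines human endothelial networks at the endpoint. I'd skip the dyes, as cytoplasmic trackers fade well before five weeks, and membrane dyes become punctate and can transfer to pericytes.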